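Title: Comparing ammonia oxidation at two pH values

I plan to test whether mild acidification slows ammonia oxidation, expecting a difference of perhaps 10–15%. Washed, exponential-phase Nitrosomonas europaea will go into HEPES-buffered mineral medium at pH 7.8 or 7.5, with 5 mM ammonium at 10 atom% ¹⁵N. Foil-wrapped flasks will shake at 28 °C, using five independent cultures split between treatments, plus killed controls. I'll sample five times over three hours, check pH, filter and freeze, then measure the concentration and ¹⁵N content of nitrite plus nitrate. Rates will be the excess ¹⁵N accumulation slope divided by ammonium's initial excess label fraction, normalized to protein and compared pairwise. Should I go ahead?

A drop of 0.3 pH units roughly halves free ammonia, the substrate Nitrosomonas uses. With 5 mM ammonium, we have roughly 200 µM at pH 7.8 and 100 µM at pH 7.5. If half-saturation lies at a few tens of micromolar, a 10–15% slowdown is plausible. That shift is part of how acidification acts, so it does not confound the question you are asking.

What could distort the comparison while the killed controls stay flat? Live cells produce acid, so the treatments could drift, but HEPES buffers well here and we are checking pH. Oxygen limitation or substrate depletion could compress the difference, although both are unlikely over three hours in shaken flasks at ordinary cell densities. Five time points should also reveal depletion or a lag after washing. Ammonia escapes faster at the higher pH, but only a few percent is uncharged, so losses should be small.

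Next we can follow the label. Unlabelled ammonium released by cells would dilute it unnoticed, but washed cells can contribute very little against 5 mM. Carried-over nitrite lowers the product's enrichment without adding excess ¹⁵N, and measuring both concentration and enrichment accounts for that. Isotope fractionation could bias rates by roughly a few percent, but should be similar in both treatments and largely cancel.

Storage deserves a thought, because nitrite can be lost when samples turn acidic during freezing, and killed controls would contain too little to show it. These samples are filtered, mildly alkaline and buffered with HEPES, so substantial loss is unlikely, and any conversion to nitrate stays within the measured pool. Finally, growth over three hours should be modest, and splitting each culture gives both treatments the same starting cells.

I am fairly confident that none of these risks is large enough to create or conceal the expected difference. Go ahead as planned.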